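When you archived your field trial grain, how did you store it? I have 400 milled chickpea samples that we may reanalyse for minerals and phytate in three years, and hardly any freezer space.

I haven't archived grain myself, but I'd store yours dry, sealed and dark, and skip the freezer. Minerals are stable, and phytate should keep for three years provided moisture stays low.

Dry the flour at about 40°C to below roughly 8% moisture, then pack it into labelled polypropylene screw-cap tubes. Seal batches in foil bags or airtight boxes with indicating silica gel, checking it twice a year. A cold room is ideal, but a cool cupboard will do. Let cold boxes warm before opening.

If you can, freeze small duplicates of ten samples as a check on phytate stability. Measure moisture now and at reanalysis so both sets of results are on a dry weight basis.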